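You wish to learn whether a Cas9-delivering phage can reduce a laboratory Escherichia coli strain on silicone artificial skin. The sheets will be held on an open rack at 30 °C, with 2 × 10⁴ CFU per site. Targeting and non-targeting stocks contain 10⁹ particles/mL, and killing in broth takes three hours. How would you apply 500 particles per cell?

A good answer notices that the bacteria must carry out a lengthy synthesis on a material that supplies no water. Desiccated cells make little protein, whatever DNA they receive.

Against Staphylococcus aureus on mouse skin, liquid doses dry in about 15 minutes and can fail entirely, probably for want of Cas9 expression. The same false negative is plausible for E. coli on silicone, though untested.

Therefore keep the site hydrated by spreading 10 µL of stock in 40 µL of sterile, antimicrobial-free hydrogel. Establish that it spares phage and cells and stays wet for at least three hours, adding more if necessary. Test both phages in gel and in buffer, with a gel-only control. Greater guide-specific killing in gel would show that the vehicle matters here too.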